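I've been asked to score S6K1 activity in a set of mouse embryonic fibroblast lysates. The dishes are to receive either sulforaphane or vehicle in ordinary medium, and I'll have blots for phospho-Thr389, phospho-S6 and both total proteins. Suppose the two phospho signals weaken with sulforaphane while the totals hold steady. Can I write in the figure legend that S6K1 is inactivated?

I should read that as S6K1 inactivation and say so in the legend. The kinase would have lost its activating phosphorylation, and its substrate would have lost phosphorylation along with it. Those two signals fall together when mouse embryonic fibroblasts receive sulforaphane.

When would Thr389 mislead me? The case I remember involves PF-4708671. In unstressed PC3 cells, that inhibitor pushes Thr389 phosphorylation up even as phospho-S6 goes down, so someone looking only at the kinase band could think the treatment had failed. It also lowers tubulin acetylation there, the reverse of what sulforaphane does in fibroblasts, which is why it can't be assumed to represent stress.

My treatment list has only sulforaphane and vehicle on it. No dish gets PF-4708671, and I am describing the stressor from its own lanes, so I have no substitution to validate. I'll normalise each phospho band to its total protein, compare with vehicle, and, if both are down, write that sulforaphane inactivates S6K1 in these cells.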